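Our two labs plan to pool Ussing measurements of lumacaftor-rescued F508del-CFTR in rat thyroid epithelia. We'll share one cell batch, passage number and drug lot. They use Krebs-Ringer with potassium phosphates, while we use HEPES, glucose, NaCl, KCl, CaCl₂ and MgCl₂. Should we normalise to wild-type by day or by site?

Drift between cell stocks is the usual concern, but your shared batch and passage cover that.

One site, however, gives its cells fewer ingredients. An omission can suppress a response in a preparation that seems perfectly healthy. Erwinia bacteria stay alive in food on plain agar yet fail to repel fly larvae, probably for lack of fresh nutrients.

Your saline is the plain agar here. Expect your rescue to read about a quarter of theirs, which could be mistaken for poor reproducibility.

Neither normalisation fixes this, because omitting phosphate lowers rescued F508del current without detectably affecting wild-type. Agree on one solution with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in both baths, and keep apical sodium, without which phosphate won't help. Remeasure any phosphate-free values instead of scaling them. Then express CFTRinh-172-sensitive currents against each site's same-day wild-type, showing vehicle alongside.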